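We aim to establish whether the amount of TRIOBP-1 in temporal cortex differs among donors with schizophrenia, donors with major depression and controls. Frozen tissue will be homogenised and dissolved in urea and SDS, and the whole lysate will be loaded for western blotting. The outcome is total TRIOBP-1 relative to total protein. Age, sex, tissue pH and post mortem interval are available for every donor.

Extraction conditions matter greatly when TRIOBP-1 in a washed pellet is used to judge aggregation. The protein binds actin, and mild and stringent pellets from some human cortex samples point in opposite directions. Here, the whole lysate goes onto the gel and the outcome is abundance. No fraction is selected or discarded, so an ordinary quantitative western blot answers the question.

1. A colleague will code the samples and distribute the diagnoses evenly across preparation days and gels. Grey matter will be dissected consistently for every donor.
2. We will homogenise on ice with protease inhibitors, dissolve the homogenate in urea and SDS, and measure protein with an assay compatible with that buffer.
3. A dilution series of pooled lysate will establish a load at which both the antibody signal and the total protein stain respond linearly.
4. Each donor will be run in duplicate at that load, with the pooled reference on every gel. After transfer, we will image total protein, probe for TRIOBP and capture unsaturated exposures.
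5. We will identify TRIOBP-1 by its size, keeping it separate from longer isoforms. Its background-corrected intensity will be divided by total protein in the lane, and then by the same ratio for the reference. Lanes with failed transfer will be repeated before decoding.
6. Duplicates will be averaged to give one value per donor. We will model the logarithm of that value against diagnosis, adjusting for age, sex, tissue pH and post mortem interval, and inspect the residuals.
7. Each patient group will be compared with controls using Dunnett's adjustment, and differences will be expressed as ratios with 95% confidence intervals.

We will proceed with whole-lysate blots and report the results as total TRIOBP-1 abundance.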